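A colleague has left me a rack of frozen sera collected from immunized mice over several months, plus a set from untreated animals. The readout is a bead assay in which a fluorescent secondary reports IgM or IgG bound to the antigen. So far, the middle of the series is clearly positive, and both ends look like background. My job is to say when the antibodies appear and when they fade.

Ordinarily I would test thawed serum directly, but its complement can suppress signals severalfold, erasing weak responses while peaks stay positive. Diluting might recover plentiful IgG but probably not scant IgM. I will therefore heat aliquots at 56°C for 30 minutes and start at 1:20. Each isotype's cutoff will be the mean plus three standard deviations of about 25 identically heated negatives. Since labs disagree about the benefit, I will first compare heated and unheated aliquots, then heat the entire series only if weak positives stand out better.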